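Anyone building a light-controlled RNA editor would expect darkness to stop it. Yet when light governs only the enzyme's delivery to its target, the enzyme itself stays active, and an abundant supply edits without being delivered. In general, a treatment that nominally gives zero can leave a remainder, which matters once something magnifies it.

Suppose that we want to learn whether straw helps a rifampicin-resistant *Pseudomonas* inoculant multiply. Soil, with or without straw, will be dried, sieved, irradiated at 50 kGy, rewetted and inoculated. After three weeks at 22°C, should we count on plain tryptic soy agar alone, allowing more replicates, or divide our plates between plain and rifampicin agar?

Irradiation is our darkness, trusted to silence the background. Any surviving bacteria correspond to the active enzyme, and three weeks of feeding could make them abundant. Plain agar would then overstate the inoculant, and straw that fed the survivors would seem to benefit *Pseudomonas*. Because this background reproduces, one early measurement cannot define it.

Choose the paired plates. Even 50 kGy does not guarantee sterility, since *Deinococcus* can survive heavy irradiation in dried soil, although how often is unknown. First incubate and plate rewetted samples. If anything grows, autoclave all the soil in its final bottles, starting with 20 minutes at 123°C for 50 g of moist soil, and retest. Then carry uninoculated bottles of both treatments through every sampling, checking that they yield nothing on either agar. Credit plain-agar counts to the inoculant only when these controls or colony identification exclude survivors.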